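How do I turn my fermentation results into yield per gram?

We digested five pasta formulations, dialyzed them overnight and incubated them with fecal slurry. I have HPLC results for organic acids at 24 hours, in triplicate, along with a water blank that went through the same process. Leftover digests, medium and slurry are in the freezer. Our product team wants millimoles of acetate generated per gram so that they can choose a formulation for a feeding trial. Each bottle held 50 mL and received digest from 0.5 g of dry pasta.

Best answer: You first need to know how much acetate each bottle started with. Acids from food or digestion can survive dialysis, and your blank contains no pasta to account for them. Dividing the final excess by mass could send the formulation richest in preexisting acetate to your trial.

Ideally, you would assay supernatant collected from every bottle right after inoculation. If you have none, assay your frozen materials and estimate separately for each pasta:

Starting acetate = digest concentration × digest volume fraction + contributions from medium and slurry.

Do this for the blank too, then calculate:

Net yield (mmol/g) = [(pasta final − pasta start) − (blank final − blank start)] × 0.050 L ÷ 0.5 g.

Enter concentrations in mM. With your quantities, every 1 mM of overlooked starting excess inflates the yield by 0.1 mmol/g. Report replicate uncertainty and label the baselines as estimates.

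Evidence on how much acid typically persists is thin, so there is no standard deduction. If you cannot obtain starting values, give the team final concentrations without a yield ranking.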